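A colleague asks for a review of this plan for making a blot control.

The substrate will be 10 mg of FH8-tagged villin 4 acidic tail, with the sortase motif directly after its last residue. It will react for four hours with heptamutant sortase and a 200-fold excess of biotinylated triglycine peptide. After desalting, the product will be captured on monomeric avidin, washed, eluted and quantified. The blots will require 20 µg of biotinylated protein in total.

The plan is suitable as written. This junction is a slow one: with the motif directly against the acidic end of the villin segment, ligation is unfinished at four hours despite the tail's disorder. That becomes a problem when most of the substrate must become product, or when leftover substrate will contaminate the final sample. In those cases, a glycine or a longer flexible spacer before the motif is worth the cloning.

Here, however, the blots need only 20 µg from a 10 mg input, which is an overall yield of about 0.2%. Even modest conversion, followed by ordinary purification losses, covers that comfortably. Unreacted substrate has no biotin and will wash through the avidin column, while the earlier desalting step removes free peptide that would compete for the resin. The eluate is quantified directly, so no calculation assumes that the reaction finishes.

Whatever makes the junction slow, speeding it up would only provide more of a product that will already be in surplus. Go ahead with the direct fusion and the four-hour incubation.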